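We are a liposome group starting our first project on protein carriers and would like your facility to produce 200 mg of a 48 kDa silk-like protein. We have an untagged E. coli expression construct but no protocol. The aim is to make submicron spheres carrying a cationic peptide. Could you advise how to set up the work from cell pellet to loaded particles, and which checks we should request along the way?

I'd start with a 1 to 2 litre pilot using heat and ammonium sulfate purification, then size the 200 mg run from that yield. Please send the sequence, since loading a cationic peptide usually works best with a negatively charged protein, though the finished spheres' charge is the better guide.

1. Lyse in 50 mM Tris, 100 mM NaCl, pH 8, with nuclease. Check soluble and insoluble fractions by SDS-PAGE.
2. Heat aliquots at 60, 70 and 80 °C for 20 minutes and spin. Many silks stay soluble while host proteins precipitate. If yours doesn't, use ion exchange.
3. Precipitate with ammonium sulfate, testing 20 to 40% saturation.
4. Dissolve in 6 M guanidinium thiocyanate, dialyse into 10 mM Tris, pH 8, and spin out aggregates. Request purity, intact mass, concentration, residual DNA and, for cell work, endotoxin.
5. Rapidly mix protein at 1 to 2 mg/ml with ten volumes of 2 M potassium phosphate, pH 8. Leave for two hours and wash three times in water. Lower protein concentrations and faster mixing give smaller spheres.
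6. Incubate with peptide in 10 mM buffer near pH 7, trying 0.05 to 0.2 mg per mg of silk. If uptake is poor, add peptide before the phosphate.

If pilot loading stays low, try propionic acid extraction and anion exchange, skipping heat and guanidinium. This can give more negative, porous spheres that bind more cationic cargo, but also larger ones. It may not hold for your silk and peptide, so compare loading and size before scaling up, then keep to one route.

Request size and zeta potential before and after loading, electron microscopy, and loading and release by HPLC. Test release in physiological salt early, because there is no bilayer to retain the peptide.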